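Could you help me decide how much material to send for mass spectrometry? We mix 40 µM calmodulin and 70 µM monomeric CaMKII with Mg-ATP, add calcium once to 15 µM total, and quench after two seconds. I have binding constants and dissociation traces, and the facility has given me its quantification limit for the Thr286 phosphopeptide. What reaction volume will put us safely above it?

Your volume depends on the predicted yield, so get that from kinetics. An equilibrium estimate of fully loaded calmodulin could leave your sample around a hundredfold too small. With so little calcium and time, the fast N-lobe and slow C-lobe are probably seldom full together. Ignoring kinase binding by partly loaded calmodulin offsets this only severalfold.

1. Write rate equations for zero, one or two ions per lobe, on and off kinase, conserving your 15 µM calcium.
2. Make each loading step strengthen kinase binding by the same factor that kinase strengthens calcium binding. Fit rates to your traces.
3. Let bound subunits pair and phosphorylate at about 1 per second when fully loaded, and 10 to 20 times slower with one full lobe.
4. Integrate to two seconds, confirming that fully loaded species never total more than 3.75 µM.
5. Sample uncertain parameters, especially pairing affinity, and take a low-end yield.

Then use minimum volume = quantification limit in moles / (phosphokinase concentration × fraction recovered and injected). These predictions lack experimental validation, so send one pilot sample first.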